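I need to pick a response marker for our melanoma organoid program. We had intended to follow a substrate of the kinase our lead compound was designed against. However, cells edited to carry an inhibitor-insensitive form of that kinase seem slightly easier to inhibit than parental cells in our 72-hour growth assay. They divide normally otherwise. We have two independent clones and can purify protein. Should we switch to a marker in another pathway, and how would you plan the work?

Keep the marker decision open. Editing the gatekeeper can leave an enzyme with only half its activity, while cells maintain growth by relying more on another kinase. If your lead also inhibits that backup, the edit can make cells more sensitive even though the target itself is resistant. Steps 1 and 3 matter most.

1. Find out what the edit cost. Measure phosphorylation of a separate substrate by mutant and wild-type protein without inhibitor, normalized to enzyme amount. Autophosphorylation can survive the loss of substrate phosphorylation, and ATP consumption cannot distinguish them. Try several substitutions and keep the resistant one nearest normal activity.

2. Identify possible backups. Test your inhibitors against paralogs and coexpressed kinases in the pathway, taking those with small gatekeepers first.

3. Run full curves on parental cells and both clones with four compounds. Use your lead, a selective backup inhibitor, a second target inhibitor that spares the backup and is resisted by the mutant enzyme, and an unrelated drug to reveal general sensitivity changes.

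4. Calculate R = EC50(mutant)/EC50(parental) within each independent experiment. Average the log ratios, calculate a confidence interval, and transform back. Repeat enough to distinguish a 1.5-fold change.

5. Read the compounds together. An R clearly above one for target inhibitors alone supports your original marker. An R below one suggests greater dependence on something else the compound hits. Hypersensitivity to your lead and the backup inhibitor, but neither remaining compound, points to compensation. With a weakened enzyme, an R near one settles nothing.

6. Follow up ambiguity by measuring substrate phosphorylation in treated cells and asking whether restored kinase activity removes the hypersensitivity. Steady backup transcript levels do not rule compensation out.

The evidence for this mechanism is indirect and comes from one kinase, so that last step is worthwhile. Finding compensation would undermine your reason for switching markers, but you would still need positive evidence that the original target controls the drug response.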